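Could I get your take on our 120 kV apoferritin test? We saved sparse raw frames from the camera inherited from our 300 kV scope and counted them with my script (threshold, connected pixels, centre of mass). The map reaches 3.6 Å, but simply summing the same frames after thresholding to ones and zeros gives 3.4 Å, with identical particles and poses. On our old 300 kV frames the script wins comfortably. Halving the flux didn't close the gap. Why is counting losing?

My best bet is that centre of mass misplaces your large events. At 300 kV, most electrons cross the thin sensor and leave compact clusters. At 120 kV, more leave large ones, where the brightest pixel tends to stay near the entry point while a weak tail, probably backscatter, drags the centroid away. Counting turns each into a sharp, misplaced point. Binarising leaves them blurred, so they add relatively little noise at high resolution.

Keep subpixel centroids for small events, but for large events of N pixels, add 1/N to each pixel. This keeps the blur while counting each electron once. Start with five or more pixels as large. The cutoff and best rule may differ on your camera, so reconstruct each size separately with the same poses and equal event counts, and cut where the FSC deteriorates sharply. If you must store single points, use brightest pixels for large events and downweight their high frequencies. Avoid unweighted centroids, which give the tail even more pull.

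The other candidate is fragmentation, where one track dips below threshold and is counted twice. Your flux test argues against coincidence loss. Look for excess close pairs in very sparse blank frames. If there are any, grow clusters from a high seed threshold using a lower neighbour threshold, including diagonals.

Make a fresh 120 kV counted gain reference for each variant. A 0.2 Å gap is small, so compare whole FSC curves under one mask, remembering that poses favour the images they were refined against. Until a variant wins, the binary sum is a perfectly legitimate choice. Then reprocess from motion correction, because better images also align better.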